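Read hastily, every cell with Foxl2 but no Sox9 in a sex-reversing fetal mouse gonad is an ovarian granulosa cell. Yet another population, the supporting-like cells, expands in these gonads and passes the same test, swelling the count.

Likewise, the protein MPP8 is used to locate the gene-silencing complex HUSH on DNA. It also binds without HUSH, so its signal can climb where the complex is disappearing. Each label covers more than its name implies.

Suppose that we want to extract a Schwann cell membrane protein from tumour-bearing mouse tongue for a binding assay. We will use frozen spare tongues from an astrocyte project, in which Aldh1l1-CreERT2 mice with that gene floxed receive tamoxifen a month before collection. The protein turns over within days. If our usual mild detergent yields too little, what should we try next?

Here too, we would be trusting a label outside its familiar territory, where it may select unexpected members.

- Label: the Foxl2 rule, MPP8, Aldh1l1.
- Intended target: granulosa cells, HUSH, astrocytes.
- Also selected: supporting-like cells, HUSH-free binding, Schwann cells.

This label deletes a gene, so we could blame the detergent for protein that was never made, and no reanalysis would restore it.

Aldh1l1 is found in S100-positive tongue Schwann cells, and the driver can significantly deplete a floxed protein in tongue nerves. Before changing detergent, extract tongues from tamoxifen-treated Cre-negative littermates. Also stain sections from both genotypes, outlining nerves with an independent marker. Expect weaker staining in the mutants, and use Cre-negative tissue as your source.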